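Imaging a dome of culture gel is supposed to tell you how many organoids you have grown. But cells from pheochromocytoma, an adrenal tumour, can crawl out and form organoids beyond the dome. Photograph only the gel, and you undercount.

Likewise, spinning a detergent-free worm homogenate is supposed to remove debris before blotting. It also pellets membranes with their proteins, so an abundant protein can look scarce. Both methods ignore a place where the target gathers.

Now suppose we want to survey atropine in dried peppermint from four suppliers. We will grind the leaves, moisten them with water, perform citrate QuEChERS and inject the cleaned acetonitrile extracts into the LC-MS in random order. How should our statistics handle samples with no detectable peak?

Notice that we too examine just one compartment, so absence there may only mean presence elsewhere. The water layer corresponds to the well floor, or the pellet. In spiked tea, hydration cuts the signal markedly, probably because protonated atropine stays in that layer. For peppermint this is a suspicion, but entering zeros could make a contaminated supply look clean.

So settle the extraction before the statistics. Unlike the well floor, our extra compartment is optional. Begin with 2.5 g in 20 mL of acetonitrile alone, shaken for 30 minutes. Test dry against wet, using raw areas from blanks spiked before and after extraction, and moisten only if the results justify it. Then establish that method's detection limit, and treat missing peaks as values below it.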